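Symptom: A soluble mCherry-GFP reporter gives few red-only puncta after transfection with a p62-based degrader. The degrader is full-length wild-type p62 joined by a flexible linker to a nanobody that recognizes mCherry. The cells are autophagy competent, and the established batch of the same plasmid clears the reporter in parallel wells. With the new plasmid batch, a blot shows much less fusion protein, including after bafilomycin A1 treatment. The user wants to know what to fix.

The nanobody in this construct binds the cargo, and p62 is attached through a covalent linker. Nothing in the design binds p62's own domains. That matters because degraders that recruit p62 through an anti-p62 nanobody can break up its oligomers, even from the distant UBA domain, and may then clear only densely clustered targets. A direct fusion has no such binder, and this one already works with the established batch. Treat the fault as ordinary low expression.

1. Check the new plasmid's concentration, purity and integrity, and verify its promoter and insert by sequencing.
2. Transfect equal amounts of both batches with a marker spectrally distinct from the reporter, and compare the fraction of positive cells.
3. If the new batch is degraded, impure or incorrect, prepare it again from a verified clone.
4. Blot for the fusion, then score red-only puncta and reporter loss at matched expression. Include bafilomycin A1 to confirm that loss is lysosomal.

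Restoring expression should restore clearance. There is no reason here to run oligomerization assays or switch to a clustered reporter.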